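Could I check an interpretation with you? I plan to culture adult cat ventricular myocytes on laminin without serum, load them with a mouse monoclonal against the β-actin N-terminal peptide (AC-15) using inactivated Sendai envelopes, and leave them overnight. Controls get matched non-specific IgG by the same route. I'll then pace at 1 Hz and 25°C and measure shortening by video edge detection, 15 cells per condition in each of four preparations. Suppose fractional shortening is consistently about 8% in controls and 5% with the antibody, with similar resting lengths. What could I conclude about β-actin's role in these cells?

The first thing I notice is that β-actin is a minor isoform in these cells, which are packed with cardiac α-actin. If the antibody also bound the thin filaments, reduced shortening would say little about β-actin. So could it be doing that?

It would have to recognise something the two isoforms share. Actins are nearly identical over most of their length, but the extreme N-terminus is where they differ most. β-actin begins Asp-Asp-Asp-Ile-Ala-Ala, whereas cardiac actin begins Asp-Asp-Glu-Glu-Thr-Thr. AC-15 is a monoclonal directed at that region, and it distinguishes β-actin from the muscle isoforms. Could sheer abundance make up for very poor binding? A little weak association is conceivable, but the antibody you deliver will be scarce relative to sarcomeric actin, so it would occupy only a tiny fraction of the thin filament sites. That is an implausible way to lose this much shortening, and I would set cross-reaction aside.

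The rest of the comparison is sound. Matched IgG delivered by the same route accounts for envelope fusion, protein loading and the night in culture. Similar resting lengths argue against the antibody-loaded cells simply starting partly contracted. Going from 8% to 5% is a loss of a little under 40% of the shortening, which is substantial if it appears in every preparation. I would analyse it as four paired preparation means, or with cells nested within preparation.

You could conclude that targeting β-actin impairs contraction, supporting a role for this non-sarcomeric isoform in the normal contractile performance of adult cat myocytes under your pacing conditions. Shortening is the end result of excitation, calcium handling and mechanics, so it does not identify the step involved. If you want to pursue the mechanism, calcium transients would be the natural next measurement.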